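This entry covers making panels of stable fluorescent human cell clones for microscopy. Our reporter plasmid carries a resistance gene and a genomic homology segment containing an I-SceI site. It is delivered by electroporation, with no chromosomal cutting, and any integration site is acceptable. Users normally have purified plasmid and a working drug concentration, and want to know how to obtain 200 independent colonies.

Most people would linearize the plasmid first, because free ends encourage integration. In electroporated fibrosarcoma cells, however, that can sacrifice about two thirds of the yield compared with cutting after entry.

1. Start with 10 micrograms of circular reporter and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL, so that ends appear only inside cells.

2. Test pre-cut reporter and uncut reporter without nuclease alongside it. The evidence comes from one line, and linearization often helps elsewhere. Equalize DNA with empty vector to control for carrier effects.

3. Select at several densities and grow about 500 cells per condition without drug, so that poor survival is not mistaken for poor integration. Integration frequency equals resistant colonies / (cells plated × plating efficiency).

4. Scale up the best condition. You need 200 / (integration frequency × viable cells per dish) dishes.

5. If you later need a targeted edit, place it about 1 kb from the cut, since closer edits are often lost. Favor intracellular cleavage, because pre-cut donor may produce no targeted clones.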